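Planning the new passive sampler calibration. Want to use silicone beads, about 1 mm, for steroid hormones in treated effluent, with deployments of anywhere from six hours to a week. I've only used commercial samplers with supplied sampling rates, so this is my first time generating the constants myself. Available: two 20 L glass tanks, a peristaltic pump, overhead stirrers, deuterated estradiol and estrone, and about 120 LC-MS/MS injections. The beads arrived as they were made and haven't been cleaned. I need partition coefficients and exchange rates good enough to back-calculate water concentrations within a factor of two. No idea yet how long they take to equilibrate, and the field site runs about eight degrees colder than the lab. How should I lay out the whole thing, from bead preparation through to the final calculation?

Run a pilot first, because silicone takes up these fairly polar hormones weakly. The beads may equilibrate within hours to days, reflecting only the end of a long deployment, and may collect too little at ng/L levels.

1. Clean the beads by Soxhlet extraction in ethyl acetate for about four days to remove oligomers, then rinse with methanol, dry and sieve.

2. Spend 15 injections on a pilot at 10 minutes and 1, 6, 24, 72 and 168 hours, with water samples and blanks. Extract beads twice overnight in methanol. If the partition coefficient predicts undetectable field amounts, switch to HLB-based POCIS or o-DGT, which are also better for weekly averages.

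3. Run one tank at lab temperature and one at field temperature, dark and stirred, with beads in the field mesh holders. Start near 1 µg/L with under 0.01% methanol. Renew the solution by pump, since estradiol readily degrades to estrone, and keep depletion below 10%.

4. Take duplicate bead samples at seven times spanning the pilot's rise and plateau, including one within the first hour and one at six hours, with one water sample each time. That uses 42 injections.

5. Spend 18 on equilibrium and flow checks in effluent, leaving 45 for standards, blanks, recoveries and repeats.

6. Use the deuterated compounds as internal standards. They can't also serve as performance reference compounds in the same samples, so preload separate beads if you want to check field exchange, and quantify those with a different standard.

7. Fit Cbead = K × Cwater × [1 − (1 − f) × exp(−ke × t)] for each hormone and temperature, where K is the partition coefficient in L/kg, ke is the exchange rate constant and f is the fraction taken up rapidly at the start. Omit the (0,0) point, since forcing the curve through zero lets fast early diffusion inflate ke. This may not matter for your beads, so set f to zero if it is negligible and ke barely changes. Use spherical diffusion if the residuals show a pattern. The sampling rate after the early phase is K × ke × bead mass.

8. Calculate field Cwater as Cbead divided by K × [1 − (1 − f) × exp(−ke × t)], using the cold constants, after checking that the fit matches your six-hour point. Beyond 3/ke, simply divide by K.

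Finally, check your factor of two against composite water samples during one deployment.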